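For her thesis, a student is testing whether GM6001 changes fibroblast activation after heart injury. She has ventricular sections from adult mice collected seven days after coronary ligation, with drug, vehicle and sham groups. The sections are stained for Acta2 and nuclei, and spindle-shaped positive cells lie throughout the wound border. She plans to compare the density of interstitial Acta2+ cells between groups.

She should go ahead and use interstitial Acta2+ cell density as her activation readout.

**1. When would this readout be misleading?**

It misleads in adult zebrafish after ventricular resection. There, fibroblasts turn on postnb and fn1a/b without a detectable increase in acta2, and the extra Acta2+ cells accompanying GM6001 treatment lack a col1a2 fibroblast reporter. That model calls for independent fibroblast labelling, and even "myofibroblast-like" claims too much.

**2. Which fact settles the matter here?**

Her animals are adult mice. Fibroblasts in injured adult mammalian hearts do induce Acta2, and myofibroblasts are prominent about a week after infarction. Using the same inhibitor does not transfer the zebrafish problem to her tissue.

**3. How should she make the comparison?**

She should confirm staining in vascular smooth muscle and then leave vessel walls out of the count. Working blind to treatment, she should count nucleated Acta2+ cells in matched regions and divide by tissue area. She can then average the fields within each heart and compare groups, treating each mouse as one replicate.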